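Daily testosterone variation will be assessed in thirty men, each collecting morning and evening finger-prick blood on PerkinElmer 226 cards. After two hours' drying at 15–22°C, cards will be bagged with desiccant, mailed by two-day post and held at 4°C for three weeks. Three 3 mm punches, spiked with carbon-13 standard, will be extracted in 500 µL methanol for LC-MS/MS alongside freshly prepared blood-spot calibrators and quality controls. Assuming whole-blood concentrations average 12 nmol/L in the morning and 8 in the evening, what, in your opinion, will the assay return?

Because the calibrators are fresh and the internal standard is added at extraction, any testosterone lost or trapped during storage would go uncorrected. Appreciable loss is unlikely here, however. Testosterone is a chemically robust steroid, drying largely halts enzymatic activity, and the cards spend only about two days at ambient temperature, with desiccant, before refrigeration. Three weeks dry at 4°C is mild storage, and methanol should still extract the steroid readily. Each man's morning and evening cards also share nearly the same history, so a small proportional loss would leave their ratio intact.

Three punches hold roughly 9–10 µL of blood, giving about 30 pg of testosterone in the morning and 20 pg in the evening, within reach of a sensitive LC-MS/MS method. Blood-spot calibrators put the results on a whole-blood scale.

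The assay should return means close to 12 nmol/L in the morning and 8 nmol/L in the evening, a fall of about one-third that should be clear across thirty paired sets.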